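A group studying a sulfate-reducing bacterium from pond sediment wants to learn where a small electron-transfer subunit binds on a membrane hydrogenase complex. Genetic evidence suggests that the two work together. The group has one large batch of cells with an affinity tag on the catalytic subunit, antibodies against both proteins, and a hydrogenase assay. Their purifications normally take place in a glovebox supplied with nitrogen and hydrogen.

An affinity-purified sample contains the tagged protein and whatever stays attached through extraction and washing. Its hydrogenase activity reflects intact catalytic centres, whereas its value for mapping an interface depends on how many complexes retain the partner. These properties can vary independently, so optimizing activity need not deliver the partner.

Atmosphere can affect both. Excluding oxygen protects cofactors, but glovebox hydrogen is a substrate and can reduce the complex, possibly changing its contacts. E. coli formate hydrogenlyase purified under hydrogen remains active but sheds nearly all its FdhF. In air it keeps some FdhF despite [NiFe] damage. The mechanism is unproven, and other enzymes may behave differently.

It follows that retention must be measured directly. Split the cell batch and purify one portion in the glovebox and one in air, with matched lysis and buffers. For each gel-filtered complex, calculate R = partner signal / tagged-subunit signal, using the same blot within its linear range. Scale up the condition with higher R. If that is air, describe the contacts as air-exposed and measure activity on anaerobic material.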